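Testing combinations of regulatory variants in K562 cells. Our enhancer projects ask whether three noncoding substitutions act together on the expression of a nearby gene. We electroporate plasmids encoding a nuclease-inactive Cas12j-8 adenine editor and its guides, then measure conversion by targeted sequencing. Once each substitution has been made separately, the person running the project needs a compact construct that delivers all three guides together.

1. Take the engineered, high-activity editor from the plasmid stocks. With wild-type Cas12j-8, even single guides give weak editing, which makes designs hard to compare.

2. Reuse the exact repeat and spacers that worked separately. Any change in performance can then be traced to combining them.

3. Lay out U6, then repeat and spacer three times over, then the terminator. Add no RNA-cleaving elements. People often insert them because purified Cas12j needs an intact RuvC site to release its guides. Nevertheless, the dead editor uses a simple three-guide array about as effectively as single guides in HEK293T cells, and it keeps editing when no HDV ribozyme follows the array. The simple layout therefore deserves the first attempt.

4. Check the length before ordering, to catch missing units. Multiply the combined repeat and spacer length by three, then add about seven bases and your cloning ends. Repeats of 36 bases and spacers of 18–20 give roughly 170–175 without ends. Two tRNAs would cost another 140 or so.

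5. Electroporate replicates of the array, each individual guide and a blend of the three guide plasmids, keeping editor and total guide DNA unchanged. Do not skip this step, because the design rests on scant evidence from transient HEK293T transfection, and K562 may differ.

6. Calculate array conversion divided by control conversion for each target adenine. An average across sites could hide one failing guide.

7. Proceed with the array if it is within replicate variation of the blend. If both lag behind individual guides, investigate guide dose or competition for editor, because faulty array processing cannot explain a weak blend.

8. If the array alone lags, try shuffling spacers, appending a repeat or appending a ribozyme, and only then internal processing elements. These are reasonable guesses, so repeat step 5 for each.

9. Validate again before adding guides or moving to low-copy delivery, and do not assume the design works in purified reactions. The route by which the guides become active in cells is unknown.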